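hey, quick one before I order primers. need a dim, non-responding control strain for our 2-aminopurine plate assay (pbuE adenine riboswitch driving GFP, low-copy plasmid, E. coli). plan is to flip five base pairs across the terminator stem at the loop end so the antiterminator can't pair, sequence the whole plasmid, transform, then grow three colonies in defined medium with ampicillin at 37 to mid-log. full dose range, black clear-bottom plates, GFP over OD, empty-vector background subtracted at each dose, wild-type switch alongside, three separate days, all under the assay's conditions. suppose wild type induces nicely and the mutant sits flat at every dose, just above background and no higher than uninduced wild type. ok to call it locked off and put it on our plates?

Let's picture this strain letting us down on the plates after a clean validation, and ask what could have slipped through. The obvious candidate is a reporter that is dark for the wrong reason, such as a damaged promoter or broken GFP. Whole-plasmid sequencing covers that, and a signal above empty vector suggests some working protein is being made. A stray mutation after transformation is unlikely to hit three colonies alike.

Next we have the fold itself. In pbuE, the terminator competes with the ligand-bound aptamer for shared sequence, so swapping pairs could change how quickly the hairpin forms even though its pairing is preserved. We might get a leaky terminator or leave some switching intact. But leakiness would make the mutant bright, and residual switching would make it climb with dose, and we are supposing neither happens. The swap could also spoil ligand binding or reduce expression by another route, which fluorescence cannot distinguish. That would matter for a claim about mechanism, but we only need a dim strain that doesn't respond.

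Could the measurement be hiding a response? 2-Aminopurine is fluorescent, but it is excited in the ultraviolet, well away from the usual GFP settings, and we subtract background at each dose anyway. Poor uptake or a bad stock would flatten wild type too. Ampicillin does get degraded, but extensive plasmid loss by mid-log, only in the mutant and on all three days, is a stretch. A tiny response might sit below the reader's sensitivity, yet it would be equally invisible in the real assay, because we have tested under the same conditions.

None of these risks threatens the job this strain has to do, so order the primers and go ahead as planned. If the results come out as you describe, we can be quite confident putting it on the plates and calling it locked off, in the working sense of dim and unresponsive across your assay's dose range.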